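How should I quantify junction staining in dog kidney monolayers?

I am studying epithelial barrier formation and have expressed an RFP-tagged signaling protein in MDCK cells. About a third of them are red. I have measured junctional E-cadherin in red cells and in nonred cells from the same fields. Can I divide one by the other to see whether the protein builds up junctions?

Your intensities come from cells that share junctions and medium, so both groups are exposed to the protein's effects. If nonred cells lose the most E-cadherin, your ratio rises and weakening looks like strengthening.

Plate separate RFP-only monolayers at matching density and transfection efficiency, and image them identically. For each transfection, subtract control intensity from test intensity three times: for all cells, for red cells and for nonred cells. Lead with the all-cell result. Your ratio is reasonable only once nonred cells are shown to match across the two cultures.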